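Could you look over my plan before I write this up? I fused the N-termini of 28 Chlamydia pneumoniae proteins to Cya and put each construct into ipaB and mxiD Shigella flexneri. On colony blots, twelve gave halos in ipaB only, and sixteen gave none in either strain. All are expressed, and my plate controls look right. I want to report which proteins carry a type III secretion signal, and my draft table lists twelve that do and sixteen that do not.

Keep the twelve positives, but test all sixteen others in liquid culture before classifying them. A secreted fusion can fail to make a halo despite good expression and working controls. If your list is rich in real substrates, most of the sixteen could be positive, although only retesting will tell.

1. Grow each construct in both strains to exponential phase, alongside known secreted and non-secreted fusions. Include fusions from cytosolic chlamydial proteins to check for false positives.
2. Separate pellet from supernatant, concentrate the supernatant about 25-fold relative to the pellet, and immunoblot both for Cya.
3. Reprobe for every construct. The cAMP receptor protein must remain in the pellet to exclude lysis, and IpaD must reach the ipaB supernatant to show that the transformant secretes.
4. Measure unsaturated supernatant and pellet bands, S and P, and calculate the secreted fraction as (S/c)/(S/c + P). Here c is the culture volume represented in the supernatant lane divided by that in the pellet lane.

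Take particular care over that last step, because a very abundant fusion can leave a trace in concentrated supernatant without having a signal. There is no validated cutoff, so judge each fraction against your reference fusions.

Write "signal" when a clear share is released by ipaB but not by mxiD. Write "no signal" when an expressed fusion is absent from the supernatant, or shows only a trace despite very high expression. Failed expression, a failed control or release by mxiD leaves it unresolved. Add a column naming the assay behind each call.

For any remaining negatives, check the start codon and compare orthologs in case you fused the wrong segment. A fusion can also present a real signal poorly. Finally, describe your positives as recognized by Shigella, since delivery into host cells needs separate evidence.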